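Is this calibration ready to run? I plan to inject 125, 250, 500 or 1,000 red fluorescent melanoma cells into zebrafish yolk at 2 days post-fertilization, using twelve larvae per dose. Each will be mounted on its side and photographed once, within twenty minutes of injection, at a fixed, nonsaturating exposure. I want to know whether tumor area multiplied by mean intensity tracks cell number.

A lone photograph of a living graft can conceal whatever was gained and lost beforehand, provided there was time for both. Over days, yolk grafts may expand, hold steady or dwindle, and mouse melanoma can grow and then plunge when larvae are 5 to 6 days old. Since labs get different curves, anyone measuring growth should check theirs daily against a second site.

Your plan contains no such waiting period. Twenty minutes is too short for appreciable multiplication or clearance, so the picture represents what you delivered. Run it as written, plot area times intensity against injected number, and see whether the two are proportional.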